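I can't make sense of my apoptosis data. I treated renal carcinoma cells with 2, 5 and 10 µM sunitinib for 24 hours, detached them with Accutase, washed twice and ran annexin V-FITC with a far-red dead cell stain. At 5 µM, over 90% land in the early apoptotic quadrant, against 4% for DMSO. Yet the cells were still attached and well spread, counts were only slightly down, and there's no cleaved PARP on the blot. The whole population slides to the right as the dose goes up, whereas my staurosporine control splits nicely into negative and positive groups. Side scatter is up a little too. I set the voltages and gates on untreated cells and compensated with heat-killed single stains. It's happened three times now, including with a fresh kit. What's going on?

You're almost certainly seeing sunitinib's own fluorescence. It emits green light in the FITC channel and accumulates in lysosomes, so it survives washing. Every cell takes it up, which explains the whole population sliding with dose, and swollen lysosomes would account for the extra side scatter. Your morphology, counts and PARP blot all suggest little apoptosis at 24 hours.

To confirm it, run DMSO and each dose with no stains, harvested as usual and at the same voltages. If the shift is still there, it's the drug. In the unlikely event that it needs annexin, stain in calcium-free buffer with 5 mM EDTA. Real phosphatidylserine binding will disappear, while nonspecific sticking will remain.

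The simplest fix is annexin V conjugated to APC or Alexa Fluor 647, since the red laser doesn't excite sunitinib. That will probably clash with your far-red dead cell stain, so switch to a near-infrared fixable dye. Stain with that first in protein-free PBS, wash, then add annexin for 15 minutes in binding buffer containing 2.5 mM calcium, and keep the cells in that buffer for acquisition. Avoid violet-excited dyes and PE, where the drug can also contribute.

Include unstained treated cells at every dose, and check your gates on treated cells stained with everything except annexin. Collect the floating cells along with the attached ones, or you'll lose much of any real death. I wouldn't try to rescue the existing FITC data by moving gates or compensating, because drug loading varies between cells and changes as they die. The dead cell percentages should still be usable.

If you can't change reagents yet, blot for cleaved caspase-3 and PARP with staurosporine alongside, adding 48 and 72 hours to catch later death. Green caspase probes and FITC TUNEL risk the same interference. If counts keep falling behind DMSO without those markers or dead cell staining, look at growth arrest with far-red EdU.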